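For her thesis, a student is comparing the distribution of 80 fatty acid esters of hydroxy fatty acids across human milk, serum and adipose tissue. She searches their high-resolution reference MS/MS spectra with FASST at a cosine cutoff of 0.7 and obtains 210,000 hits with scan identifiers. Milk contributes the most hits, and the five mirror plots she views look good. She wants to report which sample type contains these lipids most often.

An immediate tally could exaggerate how common these lipids are and put the wrong sample type first.

**1. Why are the cutoff and five plots insufficient?**

FASST compares simplified spectra, which probably conceals disagreeing peaks. Where a few shared fragments dominate, only a small minority of hits may truly exceed 0.7. Viewing five leaves the rest untested.

**2. What must she do before counting?**

She must recover and rescore every hit's raw spectrum, excluding unrecoverable ones. After pairing peaks one-to-one within 0.02 Da, she calculates Σ(aᵢbᵢ)/√(Σa² × Σb²) on consistently scaled intensities, with unpaired peaks included in the denominator. She keeps values above 0.7 supported by three or more ions, checks marginal and sparse spectra visually, and records survival per query because losses can be unequal.

**3. When can she say that milk leads?**

She can say so if milk has the highest proportion of positive samples after rescoring and instrument type does not explain it. The identities remain provisional. She should report the share of surviving hits whose queries also match isomers or different structures in established libraries as minimum ambiguity, and verify key lipids against standards run identically.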